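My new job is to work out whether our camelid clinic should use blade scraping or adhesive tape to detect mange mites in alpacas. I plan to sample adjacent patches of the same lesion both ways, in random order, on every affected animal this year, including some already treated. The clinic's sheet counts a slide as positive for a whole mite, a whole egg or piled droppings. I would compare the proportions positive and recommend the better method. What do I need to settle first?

Only one of my two methods uses a blade, yet the sheet wants mites and eggs whole. If cutting is what breaks up mites, the sheet could penalise scraping more than tape, and I would mistake a scoring effect for a sampling difference. About a third of human blade scrapings with scabies material have fragments and no intact mite or egg, and a sheet like ours misses them unless droppings are present. I cannot borrow that fraction for alpacas, still less for tape.

So I will fix definitions before reading and accept fragments as positive for both methods. I need five columns. Mites must show mouthparts and most of the body in one field, and eggs must have complete shells. Mite fragments will cover mouthparts, legs and body pieces, even a long bristle or a few spines. Shell fragments will cover joined halves, single halves, slivers and scraps. Pellets will count only in piles.

Slivers and scraps look like artefacts, so they will get a second reader. Any arguments over those need not cost me the clear legs and half shells.

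For each method I will report positivity with and without fragments, keeping the samples paired by animal. Treated alpacas go in their own table, since pieces alone will not tell me the infestation is live. Our old counts, where they left pieces out, are only a floor for slides with mite material, and I will not adjust them.

Perhaps our readers already count pieces and the columns will add nothing. For each method, I will keep consecutive slides until I have 30 to 50 routine positives. A colleague blind to the results will list every feature on every slide, negatives included, and I will count routine negatives with fragments that two readers agree on.

If neither method has any, I will compare them on the routine reading. If either does, I will keep the five columns for both and make my recommendation with both sets of rates in hand.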